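The same dose of doxycycline can yield more protein from an introduced gene once the cofactors CBP and p300 are degraded. In a chromosome-binding assay, that additional protein possibly disguises poorer binding by each molecule. The point to remember is that an intervention can change how a signal gets made.

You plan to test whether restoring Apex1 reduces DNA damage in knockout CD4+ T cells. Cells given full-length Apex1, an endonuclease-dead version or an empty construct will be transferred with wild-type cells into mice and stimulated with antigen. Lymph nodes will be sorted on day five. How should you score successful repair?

Before reaching for γH2A.X, match the parts.

| Part | Binding assay | T cells |
|---|---|---|
| Intervention | Cofactor removal | Apex1 loss or restoration |
| Quantity wanted | Binding strength | Abasic sites |
| Intervening step | Protein production | Break and fork signalling |

Restoring Apex1 probably restores cutting as well as division, so successful rescue could brighten the stain and be scored as harm. Equalising expression, which fixes the binding assay, cannot fix this, because the enzyme's activity is itself involved.

Dividing wild-type T cells are normally bright, and knockouts can be dim despite more lesions and apoptosis. Predict that order, read γH2A.X as replication and repair signalling, and check your empty-construct cells against wild-type, as the evidence across laboratories conflicts. Score repair with an aldehyde-reactive probe for abasic sites. Full-length Apex1 should clear them and restore proliferation, whereas the endonuclease-dead version should do neither.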